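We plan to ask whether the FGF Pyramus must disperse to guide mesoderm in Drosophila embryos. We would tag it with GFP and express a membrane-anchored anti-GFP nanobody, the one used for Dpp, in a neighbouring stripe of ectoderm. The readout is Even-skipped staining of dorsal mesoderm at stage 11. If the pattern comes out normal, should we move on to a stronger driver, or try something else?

Before changing the dose, notice that your evidence for the tool comes from a different molecule. A trap proven on one secreted protein may miss another with a suitable tag, and then the phenotype reports nothing about dispersal. Normal staining could lead you to call Pyramus a purely local signal when its spread had never been reduced.

That is only a suspicion for Pyramus. Nanobody trapping works for zebrafish FGF8a, yet a worm muscle Morphotrap that catches Wnt takes up no visible EGL-17::YPET, also an FGF. The cause is unknown, so I can't promise that more nanobody would help.

Image the stripe first, comparing embryos with and without the trap. If no extra ligand gathers there, try its receptor, Heartless, in nearby cells that normally accumulate none, and inspect those cells for effects of receptor signalling. In worms, the equivalent approach, EGL-15(5A) in body wall muscle, does make a sink, but misplaces only about half the target cells. Your effect could be partial too, so require both visible capture and less ligand on mesoderm cells matched for stage and distance from the source.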